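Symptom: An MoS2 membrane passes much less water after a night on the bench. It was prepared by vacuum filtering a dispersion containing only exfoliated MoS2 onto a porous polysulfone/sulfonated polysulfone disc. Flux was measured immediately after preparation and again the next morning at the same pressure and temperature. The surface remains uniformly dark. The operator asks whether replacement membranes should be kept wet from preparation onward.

Remedy: Yes, keep the replacements wet. The likely cause is restacking of the sheets as water left the channels between them, possibly combined with collapse of support pores.

Continuous wet handling can cause trouble for coatings assembled by alternate dipping in a polycation and MoS2. Those films may peel in water unless they first receive about 10 minutes at 60 °C, and their spacers help them tolerate that treatment. This membrane, however, was vacuum filtered from MoS2 alone. It has no electrostatically assembled multilayer to secure and no spacer to hold its sheets apart. Drying restacks it irreversibly, so an oven step does not belong here.

Prepare a fresh membrane, stop filtration before the deposit dries out, and keep it wet during mounting and storage. Do not count on soaking to restore the old one. Calculate permeability as volume/(area × time × pressure) on both days. A bare disc measured before and after a night on the bench will show whether the support also suffered. Confirm the replacement's integrity as usual through steady-state rejection of a neutral solute.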